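# Choosing splicing reporters for plates and blots

## Why might my best plate reporter give a poor blot?

In fission yeast carrying an intron-interrupted ura4 plasmid, a weak reporter can separate wild type from a splicing mutant on plates lacking uracil, yet give little spliced product even in wild type. Reusing it for immunoblots can make the defect hard to see. An intermediate reporter shows a clearer protein difference, even though both strains grow.

Lengthening the distance from branchpoint to 3′ splice site weakens the reporter by reducing splicing. The assays may disagree because growth needs less product than detection does, but this has not been shown.

## How do I choose reporter strength?

Use a weak reporter for growth and an intermediate one for immunoblots. A workable way to find them is to test a graded spacing series in both strains. For tho5 intron 1 and an sde2 deletion, use these spacings:

- Use 9–12 nucleotides as an efficiently spliced detection control.
- Use about 21 nucleotides for immunoblots.
- Use about 30 nucleotides for growth without uracil.

Near 40 nucleotides, even wild type grows poorly. Shortening to 6 also weakens the reporter, so that only wild type grows. RT–PCR follows the same trend as immunoblots, so start with the intermediate reporter, although the best spacing for that assay is not established.

Spot fivefold dilutions at 30°C, allowing three days without uracil. Add 0.1% 5-fluoroorotic acid plates for five days, where growth indicates poorer splicing. With some weak branchpoint or 3′ splice site variants, these reveal mild defects that uracil selection misses.

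One way to measure spliced RNA is quantitative RT–PCR with an exon-junction primer, normalized to a transcript from the same plasmid. Whether this resolves a reporter too weak for gels is not established.

## Does this apply to every intron?

The mismatch between plates and blots is known for a spacing series in one intron and one mutant. It is not established for other introns, integrated reporters or other organisms. A single reporter is enough when it separates the strains in each assay. For example, rap1 intron 2 works for plates, RT–PCR and immunoblots despite its 39-nucleotide spacing, so spacing alone cannot predict output.

## Can I keep my current reporter?

Blot both strains beside serially diluted extract from wild type carrying an efficient reporter. If wild type is clear and the mutant weaker, keep yours. If both stay faint after loading more, switch to an intermediate reporter. If both are clear and equal, seek another cause for the growth difference. Without this check, use an intermediate reporter for blots.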